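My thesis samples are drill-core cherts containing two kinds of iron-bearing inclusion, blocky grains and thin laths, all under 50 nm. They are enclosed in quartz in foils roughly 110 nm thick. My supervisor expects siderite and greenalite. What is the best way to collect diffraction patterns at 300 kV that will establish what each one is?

Irradiate each inclusion and its surroundings until the quartz reflections fade to a halo, and only then take the pattern you will index. Both minerals outlast quartz under a moderately spread beam, though you should check this on a grain you can afford to lose. A brief exposure leaves the host crystalline, producing double-diffraction spots that remain even after you subtract its own reflections.

Afterward, test the blocky grains against siderite's 3.59, 2.79, 2.35 and 1.73 Å. Call a lath greenalite only when, seen edge-on, it shows both 7.2 Å layering and a superlattice near 23 Å.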